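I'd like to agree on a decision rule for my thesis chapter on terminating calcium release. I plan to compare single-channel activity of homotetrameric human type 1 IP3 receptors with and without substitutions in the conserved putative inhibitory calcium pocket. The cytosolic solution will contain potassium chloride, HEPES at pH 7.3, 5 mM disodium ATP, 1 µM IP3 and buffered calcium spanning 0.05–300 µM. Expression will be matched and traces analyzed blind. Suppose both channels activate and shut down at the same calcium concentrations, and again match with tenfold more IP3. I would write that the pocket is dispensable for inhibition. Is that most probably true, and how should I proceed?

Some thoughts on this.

Matched expression and blind analysis take care of the obvious biases, and your calcium range should cover both limbs of the bell curve. Tenfold more IP3 tests whether the match depends on that ligand, although 1 µM is already near saturation for activation. Both comparisons, however, share the same ATP, so let me look at that.

Five millimolar sounds physiological, but most cellular ATP is bound to magnesium, leaving a few hundred micromolar free. Your solution has no magnesium, so at low calcium it contains roughly ten times that much. ATP also binds calcium, with a dissociation constant around 0.1 to 0.2 mM, so reaching 300 µM free calcium means loading it with over 3 mM. Neglecting this would distort your calcium axis, but equally for both channels, so it would hardly erase a difference if both still shut down.

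The effect on gating worries me more. Even at your highest calcium, over a millimolar of ATP remains free. Free ATP allosterically promotes opening of the type 1 receptor and alters its calcium dependence, and you would be near saturation throughout. If the pocket supplies a modest push toward closure, that drive could override it. Both channels would then close only when calcium engaged another inhibitory mechanism, giving identical curves even though the pocket matters under gentler stimulation. Extra IP3 pushes toward opening too, so it would not expose this.

I would therefore not treat general dispensability as the most probable reading. Masking is my inference and far from certain, but it is plausible enough to change your rule. Repeat the comparison at about 0.1 mM ATP with 1 µM IP3, checking free calcium with an electrode because the buffering will change. If the mutant resists inhibition there, conclude that the pocket contributes in an ATP-dependent way. If the curves still match, write that the substituted residues are not required for steady-state inhibition across the conditions tested.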